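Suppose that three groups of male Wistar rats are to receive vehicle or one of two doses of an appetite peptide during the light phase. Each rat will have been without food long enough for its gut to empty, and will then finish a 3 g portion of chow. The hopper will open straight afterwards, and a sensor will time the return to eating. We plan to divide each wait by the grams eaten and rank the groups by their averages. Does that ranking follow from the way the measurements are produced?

Start with what each rat contributes. It eats a meal of m grams and then waits t seconds. Its satiety ratio is t/m, and using that ratio to predict other waits assumes that t is proportional to m.

In freely fed male Wistar rats eating chow in the light phase, the ratio mispredicts waits across a wide range of meal sizes. Gut fullness, calculated by adding each feeding bout and allowing for emptying between bouts, predicts them better. The likely reason is food left over from earlier meals, although the gain could come from using all meals and dropping strict proportionality.

Now put in the conditions of this experiment. Fullness at the end of a meal is the starting content plus the grams eaten, which is 0 + 3 g for every rat. Nothing is left over, and meal size never varies, so neither explanation applies. It follows that

mean ratio = mean(t/3) = mean(t)/3.

Dividing every group's mean wait by the same positive number cannot change their order. Calculate the ratios and rank the three groups as planned.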